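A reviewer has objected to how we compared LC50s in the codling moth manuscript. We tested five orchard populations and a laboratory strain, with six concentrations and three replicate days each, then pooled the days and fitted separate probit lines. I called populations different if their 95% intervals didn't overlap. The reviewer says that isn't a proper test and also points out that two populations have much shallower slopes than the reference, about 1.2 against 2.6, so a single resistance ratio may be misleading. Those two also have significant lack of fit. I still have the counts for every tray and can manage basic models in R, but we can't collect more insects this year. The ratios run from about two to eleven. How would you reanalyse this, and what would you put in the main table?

The reviewer is right on both counts, and your existing counts are enough. Interval overlap is overly conservative, and with unequal slopes the ratio depends on the mortality level.

- Keep trays separate and fit glm(cbind(dead, alive) ~ population * log10(conc), family = quasibinomial(link = "probit")) to the treated trays, accounting for control mortality if appreciable. Add day as a block if populations shared days.
- Test parallelism with an F test against the model without the interaction.
- Calculate LC50 ratios with delta method intervals on the log scale, adjusting the five comparisons with the reference by Holm's method.
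- Plot residuals for the two poor fits. Quasibinomial errors cover scatter, but whole-day shifts call for a random effect for each assay run. A plateau suggests a mixed population, so show the observed curve and flag its LC50 as approximate.

In the main table, give each population's number tested, slope with SE, LC50 and resistance ratio with 95% intervals, and goodness-of-fit chi-square with degrees of freedom. Add LC90 and its ratio wherever your concentrations reached that mortality.

Say explicitly that the LC50 ratios understate the difference at high mortality for the shallow populations, and be prepared for the twofold difference to be inconclusive.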